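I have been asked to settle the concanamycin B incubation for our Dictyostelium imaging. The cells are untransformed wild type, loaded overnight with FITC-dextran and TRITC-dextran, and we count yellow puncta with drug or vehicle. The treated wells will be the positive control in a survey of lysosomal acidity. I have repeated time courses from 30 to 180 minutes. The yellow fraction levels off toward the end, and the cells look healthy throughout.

My first thought is whether I need an atg1 knockout to put a ceiling on the exposure. That matters when extra GFP-Atg8 puncta are read as autophagic flux. The drug can send that reporter into aggregates or onto other membranes, so the incubation has to end before a strain without autophagy starts responding, even if the lysosomes are only partly blocked.

These cells have no Atg8 reporter, though, and nobody is inferring flux. The puncta are dextran-filled compartments. They turn yellow because FITC regains its fluorescence as acidity is lost, while TRITC stays bright. Neutralization is exactly what this control is supposed to show, and I am observing it directly. A knockout's lysosomes should neutralize too, so its response would give me no reason to stop earlier.

The wild-type time courses are therefore enough. I will take the earliest time at which the yellow fraction has reliably reached its plateau, keep a matching vehicle well, and hold the imaging settings constant. That time goes into the protocol today, and the survey can begin.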